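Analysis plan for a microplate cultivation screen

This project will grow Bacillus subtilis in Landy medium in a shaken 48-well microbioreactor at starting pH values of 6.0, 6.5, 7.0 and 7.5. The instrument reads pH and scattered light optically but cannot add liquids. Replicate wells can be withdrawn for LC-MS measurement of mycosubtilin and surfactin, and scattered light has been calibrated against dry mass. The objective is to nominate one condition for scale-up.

A well's yield depends on which buffer it contains, even at an identical starting pH. MES at 100 mM can leave about six times less mycosubtilin than MOPS does, so assigning buffers by pKa would confound the comparison, and mixing them could depress the whole plate.

The primary analysis will therefore use only wells buffered with 100 mM MOPS, at the cost of slightly wider drift. Unbuffered wells will serve as controls. Because support for MES suppression comes from a single strain and medium, separate wells will compare the two buffers at pH 6.5.

Three wells per condition will be harvested every 12 hours until at least 72 hours, with spares in case titers keep increasing. A 48-hour endpoint could miss most of the surfactin, while a lone late endpoint could miss the mycosubtilin peak.

We will rank combinations of pH and time by titer, product per gram of dry biomass per hour, and product ratio. We will inspect the pH traces first, especially for the weakly buffered pH 6.0 wells.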